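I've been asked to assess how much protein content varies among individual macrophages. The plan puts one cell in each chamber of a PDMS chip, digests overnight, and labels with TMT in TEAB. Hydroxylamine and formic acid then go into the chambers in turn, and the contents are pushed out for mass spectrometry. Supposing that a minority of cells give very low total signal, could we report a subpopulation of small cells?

What catches my attention is that the recipe has stayed the same while its container has changed. I can usually ignore the vessel, but only because someone chose reagents that suit it. A different wall may be affected by them, and gas that would rise harmlessly out of a tube can lodge in a channel.

In this design, one cell means one chamber, so anything that happens to a chamber looks like a property of its cell. If a few drain badly, I get a low tail in the distribution and could describe a subpopulation that doesn't exist.

There is a specific reason to fear that. Hydroxylamine followed by formic acid can produce bubbles and darkening in PDMS. The acid may be decomposing the quencher, but that is unproven, and I have no figure for peptide loss with which to correct the data. I couldn't make the claim from this protocol.

I'll switch to Tris, which avoids the effect and lets us keep TEAB. That means 200 mM stock at pH 8, added to 50 mM final, an hour of shaking, and then formic acid to 5%. Before using cells, I'll photograph a blank run, in which the acidified chambers should look as clear as they did after labeling.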